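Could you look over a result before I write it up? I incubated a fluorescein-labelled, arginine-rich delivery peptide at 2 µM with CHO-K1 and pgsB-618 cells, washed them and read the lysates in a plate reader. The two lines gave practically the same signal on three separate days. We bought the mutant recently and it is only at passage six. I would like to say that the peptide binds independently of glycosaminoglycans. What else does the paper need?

Stain both lines for heparan sulfate (HS) at the passage you assay, and treat the result as inconclusive until then. HS-producing cells can take over even a newly bought mutant within weeks. How often this happens is unknown, so test your own flask. If a fraction f binds like the parent, the difference in means shrinks to (1 − f) times its true size. Lysates hide this, and your three repeats share one stock.

Rest trypsinised cells in medium for an hour, then run flow cytometry with antibody 10E4, a viability dye and a secondary-only control. Look for positive cells in the mutant histogram.

If you find them, seed 0.5–1 cell per well, confirm single colonies microscopically and stain about twenty clones. Freeze a negative clone and a positive sibling. Measure peptide binding to both by flow on ice, restaining in parallel. Subtract each clone's unstained median, then take positive minus negative.

If the mutant is entirely negative and the parent positive, equal binding above background supports HS independence under your conditions.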